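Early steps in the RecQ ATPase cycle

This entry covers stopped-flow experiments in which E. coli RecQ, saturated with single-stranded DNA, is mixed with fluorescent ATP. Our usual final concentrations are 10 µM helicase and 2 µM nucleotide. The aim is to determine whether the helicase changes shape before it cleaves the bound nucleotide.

1. Choose an analog whose diphosphate Kd is well below 10 µM. Escaping product loses fluorescence and can cancel a conformational rise, however bright the dye.
2. Establish that Kd as koff/kon from diphosphate binding to RecQ-DNA, because Km cannot substitute. Retention is about [E]/([E] + Kd), so 1 µM keeps roughly 90%.
3. Confirm rapid triphosphate binding and measure cleavage by quench-flow, to compare their timing.
4. Repeat with same-label ATPγS, verifying negligible hydrolysis. A change that limits cleavage shares its rate, so look for a persisting slow phase to place it first.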